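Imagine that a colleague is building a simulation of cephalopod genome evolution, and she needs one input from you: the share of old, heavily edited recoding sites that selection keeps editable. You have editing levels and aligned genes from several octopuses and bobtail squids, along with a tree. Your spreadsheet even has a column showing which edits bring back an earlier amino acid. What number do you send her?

That column can't supply it, because a formerly acceptable G fits both repair and useful flexibility. So keep every row, and pretend editability is useless. Strong silent sites, times the weak sites' recoding-to-silent ratio, give the most that could prefer A. Those should become G at the background nonsynonymous rate, and the rest at least neutrally. Now count actual replacements in a species withheld from your editing calls. If they fall short, send her the share you must freeze to close the gap. Labs disagree here, so check how it moves with other species and other rules for calling ancestral editing.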